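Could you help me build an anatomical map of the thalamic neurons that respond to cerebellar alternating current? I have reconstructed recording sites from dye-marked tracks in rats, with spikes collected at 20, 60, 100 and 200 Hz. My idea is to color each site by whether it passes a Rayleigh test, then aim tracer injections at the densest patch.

Change the coloring rule before choosing injection sites. These neurons often lock at two opposite phases, especially near 100 Hz, and the Rayleigh test can miss them because their phase vectors cancel. Your best target could appear empty.

At all four frequencies, inspect each neuron's phase histogram and evaluate both |mean(exp(iθ))| and |mean(exp(2iθ))| over its N spike phases θ. Multiplying by two merges the opposing peaks. Color the site as responsive when the bigger number passes the conservative threshold 4.2/√N, then check that the patch stays put as you vary that threshold.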